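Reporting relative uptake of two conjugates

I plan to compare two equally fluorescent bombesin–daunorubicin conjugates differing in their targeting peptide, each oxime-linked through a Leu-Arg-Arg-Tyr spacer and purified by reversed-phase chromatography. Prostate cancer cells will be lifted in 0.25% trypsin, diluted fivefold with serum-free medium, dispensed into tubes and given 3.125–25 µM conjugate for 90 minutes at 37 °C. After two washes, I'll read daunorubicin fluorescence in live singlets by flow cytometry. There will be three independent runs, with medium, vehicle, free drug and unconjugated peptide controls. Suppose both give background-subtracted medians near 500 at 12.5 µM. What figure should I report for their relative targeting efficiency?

The trypsin is never washed out or inhibited, and your spacer contains two arginines, after which trypsin cuts. Fivefold dilution leaves 0.05%, about 0.5 mg/ml or very roughly 20 µM enzyme, comparable to the conjugate concentration. With no serum to inhibit it, most of the spacer should be cut early in the 90 minutes at 37 °C.

The oxime bond can remain intact, but both conjugates will release the same short daunorubicin-bearing fragments, detached from their targeting peptides. Flow cytometry cannot distinguish these from intact conjugate, so matching medians near 500 are expected even if targeting differs greatly. None of your controls reveals this cleavage, and continued trypsin exposure may also damage the receptors.

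Do not report the apparent ratio of 1.0, or any targeting figure, from these runs. Repeat with non-enzymatic detachment, or quench the trypsin, wash the cells and let them recover. Confirm by LC–MS that the conjugates survive the incubation, then compare the uptake that excess unlabelled bombesin blocks.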